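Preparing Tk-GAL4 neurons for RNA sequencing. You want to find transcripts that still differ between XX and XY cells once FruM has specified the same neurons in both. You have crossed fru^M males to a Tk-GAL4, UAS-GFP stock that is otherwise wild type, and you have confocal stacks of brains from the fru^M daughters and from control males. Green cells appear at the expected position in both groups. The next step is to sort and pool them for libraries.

These daughters carry a wild-type fru allele. Over that allele, fru^M specifies the male Tk-GAL4 neurons only incompletely, so apparent expression differences could reflect different mixtures of sorted cells. Put the fru^4-40 deficiency into the reporter stock and sort from fru^M/fru^4-40 females, which develop the full set. Both female genotypes have one FruM-producing copy, but they cannot share a pool. Before making libraries, confirm that FruM-positive Tk-GAL4 cells reach the male number, about five to six per hemibrain. Avoid narrowing the label with fru^FLP, because that knock-in reduces fru function.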